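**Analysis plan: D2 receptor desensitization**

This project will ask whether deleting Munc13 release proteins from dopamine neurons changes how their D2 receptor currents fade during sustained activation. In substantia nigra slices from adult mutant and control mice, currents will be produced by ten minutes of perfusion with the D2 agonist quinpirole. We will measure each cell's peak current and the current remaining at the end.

We will compare the genotypes directly, using final current divided by peak current. Small D2 currents need further dissection when they serve as evidence of electrically evoked release, because α2 adrenergic activation reversibly removes roughly half of that response in these mutants' nigral slices and a sixth in controls. Perfused quinpirole activates the receptors itself, bypassing release altogether, so that concern does not arise. We will average the remaining fraction within each animal and report the genotype difference, bootstrapping animals for its confidence interval.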